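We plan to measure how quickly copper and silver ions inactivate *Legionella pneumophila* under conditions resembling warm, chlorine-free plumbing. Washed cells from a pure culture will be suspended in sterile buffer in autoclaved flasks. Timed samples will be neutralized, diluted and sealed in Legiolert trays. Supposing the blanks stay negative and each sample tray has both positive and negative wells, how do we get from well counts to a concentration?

Start with what makes a well positive. In warm, low-chlorine recirculating plumbing, false positives can dominate one sampling point while another reads truly, so wells from each location need qPCR confirmation. These flasks hold a pure culture in sterile buffer, and the blanks are clean. A positive well therefore means that it received at least one culturable *L. pneumophila* cell.

If cells are randomly dispersed at concentration c, the number entering a well of volume v follows a Poisson distribution with mean cv. The well stays negative with probability exp(−cv). With p positives among n equal wells, setting exp(−cv) = (n − p)/n gives

c = −ln(1 − p/n)/v.

The tray has two well sizes, so multiply the probabilities of all the observed outcomes and maximize the product. Summing over sizes i, this gives

Σ pᵢvᵢ/[1 − exp(−cvᵢ)] = Σ nᵢvᵢ.

The solution is the most probable number per unit volume, which underlies the manufacturer's table. Count the large and small positive wells, look up the value, correct for dilution and report it directly.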